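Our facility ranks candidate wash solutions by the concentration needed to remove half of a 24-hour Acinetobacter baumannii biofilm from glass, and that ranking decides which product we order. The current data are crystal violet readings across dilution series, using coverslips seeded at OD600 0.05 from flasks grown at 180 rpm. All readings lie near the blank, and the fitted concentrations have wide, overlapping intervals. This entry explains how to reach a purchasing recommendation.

The usual approach is to standardize a shaken starter by OD and fit whatever signal results, but equal density does not erase growth history. Shaken starters give much less biofilm than static ones, leaving little range in which to locate half removal.

1. Regrow starters from fresh colonies in low-salt LB at 37°C for about 24 hours with no agitation. This is the change most likely to widen the range.
2. Mix at harvest and dilute directly to OD600 0.05, since an intervening shaken culture may lose the advantage. Grow the upright coverslips for 24 hours at 37°C.
3. Check untreated signal against age-matched shaken starters, with at least three independent cultures each, since the improvement cannot be predicted precisely.
4. Repeat every dilution series from static starters. Exclude the old readings, which describe a different starting biofilm.
5. Divide blank-corrected treated readings by blank-corrected controls and fit the concentration giving 0.5.
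6. Recommend a product only if its lead exceeds the uncertainty. Describe it as better at removing biomass, because staining does not measure killing.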